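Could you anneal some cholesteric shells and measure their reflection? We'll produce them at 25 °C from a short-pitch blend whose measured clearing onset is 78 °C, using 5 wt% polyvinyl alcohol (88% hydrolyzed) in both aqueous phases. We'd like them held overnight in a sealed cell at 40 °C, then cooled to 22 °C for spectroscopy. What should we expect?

Whenever a coated liquid film is warmed and cooled, we ask whether it changes phase under its coating. The return of order can break such a film, perhaps by forcing out parts of the stabilizer and leaving the interface unprotected. With your grade, shells cooled from isotropic burst in seconds, which is why that treatment requires at least 98% hydrolysis, at the cost of most or all of the anchoring switch near clearing.

That failure needs an isotropic phase to come back from. Your shells will stay at least 38 K below clearing from production onward, also well short of the anchoring switch, which starts about 1.5 K below it.

Expect intact, tangentially anchored shells, with reflection that should grow more uniform as they anneal. Your usual grade suits this history, so send them as planned, and we'll hold them at 40 °C and measure the next morning.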